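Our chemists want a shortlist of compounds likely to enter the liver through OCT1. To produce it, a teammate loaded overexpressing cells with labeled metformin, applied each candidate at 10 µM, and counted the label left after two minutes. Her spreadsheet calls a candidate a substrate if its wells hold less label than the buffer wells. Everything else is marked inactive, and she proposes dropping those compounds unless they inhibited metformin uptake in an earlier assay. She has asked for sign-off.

The shortlist could exclude real substrates. A transported compound can inhibit probe efflux, roughly doubling retention within two minutes even well below its uptake Km, perhaps by accumulating and blocking export from inside. Neither low outside occupancy nor a lack of uptake inhibition excludes this, so her second filter is no safeguard.

Before anything is dropped, divide each candidate's remaining label by the matched buffer value. Ratios reproducibly below one suggest stimulated efflux. Ratios above one suggest inhibited efflux and need their own category. Retest those compounds at 0, 0.5, 2, 5 and 10 minutes alongside empty-vector cells.

Most importantly, measure each supposedly inactive candidate itself in OCT1 and empty-vector cells, starting with those that raised retention. Base the shortlist on that direct uptake, since extra retention alone cannot distinguish a substrate from a blocker that is not transported.

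The twofold size is known for just one pair in overexpressing cells, so metformin may behave differently. The direct measurements will show how much this screen misses.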